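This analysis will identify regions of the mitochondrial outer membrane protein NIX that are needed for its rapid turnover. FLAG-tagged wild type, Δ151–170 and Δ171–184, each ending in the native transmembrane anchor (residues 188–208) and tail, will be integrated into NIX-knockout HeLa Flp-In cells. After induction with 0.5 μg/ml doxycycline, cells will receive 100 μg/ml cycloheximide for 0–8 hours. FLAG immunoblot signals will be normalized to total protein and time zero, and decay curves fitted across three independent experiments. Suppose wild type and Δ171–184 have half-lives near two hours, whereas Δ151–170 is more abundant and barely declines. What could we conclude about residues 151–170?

The obvious reading is that residues 151–170 are needed for rapid NIX turnover. With a two-hour half-life, wild type and Δ171–184 will fall to about 6% of their starting signal by eight hours, so a mutant that barely declines is strongly stabilized. Its greater abundance is what slower degradation predicts, given expression from the same locus, and normalization to time zero separates decay rate from starting level.

This reading could be undone if Δ151–170 failed to reach the outer membrane and so never met its degradation machinery. That would require the deletion to remove targeting information. NIX, however, is a tail-anchored protein, directed to mitochondria by its transmembrane segment and the immediately flanking residues. The deletion leaves the anchor, the tail and the 17 residues preceding the anchor intact. Moreover, Δ171–184 cuts much closer to the anchor and still turns over normally. Mistargeting is therefore an unlikely explanation for the stability of the more distant deletion.

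The obvious reading holds. We will conclude that residues 151–170 are required for rapid turnover of NIX in these cells, whereas residues 171–184 are dispensable, and will report the stable mutant's half-life as greater than eight hours without extrapolating the fit. The region is a candidate recognition element for the degradation machinery, and smaller substitutions within it can identify the residues responsible.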